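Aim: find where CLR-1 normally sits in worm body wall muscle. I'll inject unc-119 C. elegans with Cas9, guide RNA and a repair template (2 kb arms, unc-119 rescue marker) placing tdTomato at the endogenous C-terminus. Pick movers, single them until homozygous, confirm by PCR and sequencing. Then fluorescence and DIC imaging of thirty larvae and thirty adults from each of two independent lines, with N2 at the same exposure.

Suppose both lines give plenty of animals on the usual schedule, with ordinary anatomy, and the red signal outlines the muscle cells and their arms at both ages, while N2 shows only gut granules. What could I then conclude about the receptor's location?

The tag is at the endogenous locus, so expression should be near normal, without the overloading that a multicopy array can cause. N2 at the same exposure shows only gut granules, which means the muscle outline is tdTomato signal. Agreement between two sequence-confirmed lines makes a stray insertion or a quirk of one line unlikely.

tdTomato adds about 54 kDa to the cytoplasmic tail. Could I be looking at a disabled receptor? CLR-1 is an essential phosphatase that restrains EGL-15 FGF receptor signalling. Reduced function makes worms accumulate fluid and turn clear, and severe loss kills larvae. In these homozygotes, all the CLR-1 comes from the tagged allele, so a serious defect would be obvious on the plates and under DIC. Both lines instead grow on schedule, breed well and look normal. That essential function is mainly hypodermal, but it shows that the same fusion protein folds, reaches its site of action and works. There is no good reason to think it is misdirected in muscle.

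A signal that traces cell borders and arms is also what a transmembrane receptor at the surface should give. Protein retained in the endoplasmic reticulum would form an internal network and a ring around the nucleus.

I can conclude that CLR-1 normally sits at the surface of body wall muscle cells, including the muscle arms, in both larvae and adults, as expected for a plasma membrane receptor.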